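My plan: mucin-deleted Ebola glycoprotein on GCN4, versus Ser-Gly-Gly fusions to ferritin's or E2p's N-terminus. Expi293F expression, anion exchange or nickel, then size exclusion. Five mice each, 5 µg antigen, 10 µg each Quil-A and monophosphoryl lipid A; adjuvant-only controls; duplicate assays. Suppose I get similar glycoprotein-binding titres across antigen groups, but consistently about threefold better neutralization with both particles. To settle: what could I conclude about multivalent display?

Your binding assay counts antibodies to any accessible epitope, whereas neutralization responds to those that block entry, so the two can reasonably diverge. If display did nothing, you would expect similar neutralization per unit of binding.

Tethering could distort the glycoprotein, but damage should reduce neutralization, and two different scaffolds both improved it. A poorly folded GCN4 trimer is the more relevant alternative, though this is a conventional way to stabilize the trimer. Comparable binding of a conformational antibody such as KZ52 would check it.

The different purifications could also leave host-cell material in the particles, raising antibodies that inhibit virus grown in human cells. Adjuvant-only sera would miss this. Such contamination is unlikely to give a consistent threefold gain after two columns, and an unrelated-envelope pseudovirus would reveal it.

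You could conclude that both particle formats improve the neutralizing quality of the response about threefold without raising overall binding titres, which supports a benefit of multivalent display. At equal protein mass the particles deliver, if anything, less glycoprotein, so dose does not explain it. You would not have separated copy number from accompanying changes in orientation, stability or scaffold-derived T-cell help, or shown protection.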